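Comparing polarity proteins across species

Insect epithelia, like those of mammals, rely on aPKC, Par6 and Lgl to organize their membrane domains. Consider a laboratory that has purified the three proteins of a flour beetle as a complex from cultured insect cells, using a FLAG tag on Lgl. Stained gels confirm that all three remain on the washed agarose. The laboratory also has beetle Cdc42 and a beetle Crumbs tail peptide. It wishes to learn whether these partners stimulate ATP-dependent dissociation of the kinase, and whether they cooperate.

An assay can reveal regulation only if the regulated step limits its rate. Stalled aPKC is thought to retain ADP after phosphorylating Lgl once, and Cdc42 and Crumbs appear to hasten the loss of this product. Isolated complexes, however, tend to behave as nucleotide-free. Supplying ATP directly then dissociates most of them within minutes, and the investigator may wrongly conclude that the beetle lacks this regulation.

The remedy is to rebuild the product-bound state. The agarose is equilibrated in 10 µM ADP, 10 mM MgCl2, 150 mM NaCl and 20 mM Tris pH 7.4, and brought to 16 °C. A provisional loading period is 10–15 minutes, with the ADP left in place.

Once a starting aliquot is taken, the reaction receives 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM peptide, followed at once by 100 µM ATP. Prolonged warm exposure to the regulators is avoided because it strips off kinase independently of ATP. Aliquots taken from the cooled reaction at 2.5, 5, 10 and 15 minutes are promptly pelleted, rinsed once in Tris-buffered saline with 0.1% Tween-20, and mixed with loading buffer.

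The kinase-to-Lgl ratio, relative to its starting value, is fitted to F(t) = P + (1 − P)exp(−kt). Here P is the unreleased plateau, and k(1 − P) is the initial rate. An early slope serves for slow reactions. Cooperation is judged by comparing ATP alone, ATP with each partner, and ATP with both. Controls include both partners without ATP, and AMP-PNP, which cannot support phosphorylation.

The mechanism is inferred from release curves and cannot be assumed for a new species. The investigator must show that ADP suppresses release by ATP alone, loading longer or at higher concentration if a rapid phase remains, and that the partners reverse this suppression. Preloading helps only where ADP departure is both rate-limiting and regulated.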